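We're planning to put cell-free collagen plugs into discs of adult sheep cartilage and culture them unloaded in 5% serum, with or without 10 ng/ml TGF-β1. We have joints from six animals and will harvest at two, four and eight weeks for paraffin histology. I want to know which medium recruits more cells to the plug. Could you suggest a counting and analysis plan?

Score the cartilage's articular surface in every section where you count cells, and interpret the two together. In long cartilage cultures, untreated discs can show both more erosion and more implant cells than discs given TGF-β1, so a count alone can favor deteriorating tissue. Results differ between labs, so find out whether this happens with your sheep discs and plugs.

1. Fix fresh discs from each animal as a baseline.
2. At each harvest, cut 4 µm central paraffin sections that include the plug and articular surface. Stain with hematoxylin and eosin, and code the slides to hide treatment.
3. Score erosion as 0 for a smooth surface, 1 for loss of the thin outer layer (lamina splendens), 2 for moderate superficial erosion and 3 for complete surface loss. Safranin O and collagen II cannot replace this score, as both can stay strong in eroded cartilage.
4. Separately score plug cells as 0 for none, 1 for 1–4, 2 for 5–19 and 3 for a confluent layer. Keep raw counts for intermediate cases, and tally interior cells on their own.
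5. Compare the two scores across animals within each medium and time point. If counts track erosion and cells trail from the surface, treat erosion as a likely confound. If the scores are unrelated, or plugs are colonized beside intact surfaces, examine outgrowth from the cut edge and direct effects of TGF-β1. If erosion barely varies, go straight to reporting.
6. Report both scores by medium and week, unadjusted. TGF-β1 might directly slow cell movement or division, and correcting for erosion could hide that.

Where surfaces are equally intact in the two media, compare colonization by the counts. Where erosion differs, present both outcomes together and do not name a better recruiting medium from cell numbers alone.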